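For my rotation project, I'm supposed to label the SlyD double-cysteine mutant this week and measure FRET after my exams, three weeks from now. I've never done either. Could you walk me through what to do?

Label and purify this week, then freeze single-use aliquots for after your exams. Allow a full day, and check the sequence first, since full-length E. coli SlyD has native cysteines in its tail.

Use your lab's usual maleimide dyes, or Alexa Fluor 488 and 594, and protect them from light.

- Reduce about 200 µL of 50 to 100 µM protein with 5 mM DTT for 30 minutes. Keep some unlabeled stock frozen as a backup.
- Desalt into degassed 50 mM HEPES, 150 mM NaCl, pH 7.2. Remove the DTT thoroughly, because it consumes dye, and continue immediately.
- Dissolve the dyes in dry DMSO, premix, and add about three equivalents of each per protein, keeping DMSO below 5%. Leave for two hours at room temperature.
- Quench with 10 mM DTT and remove free dye by size exclusion.
- Take an absorbance spectrum, correcting the 280 nm reading for both dyes. Aim for nearly two dyes per protein. Poor labeling usually means leftover DTT, reoxidized cysteines or hydrolyzed dye.
- Add 10% glycerol, flash-freeze 5 µL aliquots at 1 µM or more, and store at −80 °C.

If possible, have a colleague help you take a quick FRET measurement before freezing. That gives you a baseline for spotting storage damage and time to repeat a failed labeling.

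For the measurement, assuming a confocal setup, book help with alignment. Thaw and spin an aliquot, then dilute to 50 to 100 pM just before use in buffer with 0.01% Tween 20 to limit sticking. Record buffer alone, a DNA FRET standard and then 30 to 60 minutes of protein, aiming for a few thousand bursts.

Random labeling gives at best half donor-acceptor molecules, so a peak near zero FRET is normal. Alternating excitation lets you filter it out and obtain correction factors. If a new peak appears after storage, label fresh protein before interpreting it.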